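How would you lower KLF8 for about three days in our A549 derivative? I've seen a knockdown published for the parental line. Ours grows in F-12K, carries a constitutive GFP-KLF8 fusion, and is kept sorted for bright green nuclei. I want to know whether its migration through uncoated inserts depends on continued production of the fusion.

Following a paper into a cell line can leave you with nothing to silence, and relative qPCR can conceal that. Parental A549 is an example, since its own KLF8 mRNA is nearly absent and siRNA there would probably yield nothing or an off-target effect. But the difficulty arises only when the target is missing, and yours is a transgene whose product you select by its fluorescence.

Ordinary transient siRNA will do. Choose two independent duplexes against the KLF8 coding sequence in your construct, and transfect at about 10 nM alongside a non-targeting control. Confirm loss of the fusion at 48 to 72 hours, and run the inserts in that window.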